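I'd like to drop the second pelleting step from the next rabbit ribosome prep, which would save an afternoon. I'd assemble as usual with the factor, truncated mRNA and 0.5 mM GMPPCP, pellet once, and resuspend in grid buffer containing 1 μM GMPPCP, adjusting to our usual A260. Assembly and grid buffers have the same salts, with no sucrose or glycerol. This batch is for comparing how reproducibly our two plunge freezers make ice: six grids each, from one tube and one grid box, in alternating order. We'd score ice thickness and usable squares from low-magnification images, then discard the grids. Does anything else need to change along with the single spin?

One spin will leave more free factor, mRNA and nucleotide behind, and 1 μM GMPPCP is a steep drop from 0.5 mM. For a structure, I would be thinking hard about whether the factor stays bound. These grids, though, will only be scored for ice at low magnification, so occupancy matters only if it can distort that comparison.

If one freezer gives more consistent ice, could the shortcut have manufactured its advantage? Extra free protein can alter wetting and film drainage, but both machines receive the same tube. A sample that changes while it waits could favour whichever went first, except that the order alternates. Using one grid box similarly removes a systematic difference in supports. Carried-over sucrose or glycerol could change viscosity, but neither buffer contains any, and the matching salts mean that leftover supernatant barely changes the solvent.

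If the freezers look identical, could the prep have hidden a difference? That would take a sample so poor that every grid failed, or so unusual that it no longer blotted like a normal ribosome sample. Residual nucleotide absorbs at 260 nm, so the usual reading may correspond to slightly fewer ribosomes, but the liquid left on a drained pellet is diluted on resuspension, and any offset is shared by all twelve grids. Factor dissociation would leave essentially the same material in solution, and I see no reason for it to ruin the films. Gross aggregation seems unlikely in familiar salts at the usual concentration, and widespread failure would be obvious in the images already planned. Six grids each may miss a subtle difference in reproducibility, but a second spin would do nothing for that.

Since the grids are discarded afterwards, there is also no later dataset in which lower purity or an empty factor site could mislead anyone. The afternoon would buy cleanliness that this measurement does not use. Pellet once and leave everything else as written.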